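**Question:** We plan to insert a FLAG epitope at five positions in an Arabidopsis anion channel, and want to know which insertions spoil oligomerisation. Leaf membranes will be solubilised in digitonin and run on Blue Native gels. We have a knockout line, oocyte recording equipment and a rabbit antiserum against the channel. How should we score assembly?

**Best answer:** In a crude extract you will see each assembly state only if a probe can reach it. Whatever covers a binding site makes its owner look absent. In oat grain sections, some layers containing the wall polysaccharide xylan barely stain until treated with alkali, probably because acetyl groups obstruct the antibody.

Your insertions could disrupt the antiserum's favourite sites while adjacent subunits cover the rest, making an assembled channel look broken. With bacterial porins, even a polyclonal can miss the full-size complex while showing a smaller species, and anti-tag can fail too. The reason is unsettled, and for your channel this is a suspicion to check.

Run duplicate native blots from one extract, one with antiserum and one with anti-FLAG, titrating both under native conditions. Include wild type and knockout, and record currents from every variant. A specific full-size band on either blot means some complex forms. Score assembly or stability as impaired only when both show just smaller forms and function changes accordingly.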